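A time limit fitted to prompt responders cannot tell "later" from "never".

Yeast biologists outline the vacuole, a digestive compartment, with a dye that moves inward from the cell surface. Half an hour suffices during growth. In cultures running out of growth, and especially in some mutants, the journey takes hours, and nobody knows why. Early images suggest a broken-up vacuole.

Pharmacologists deliver poorly soluble drugs from tiny needles that dissolve in skin. A wear time adequate for rats leaves the tips largely undissolved in minipigs, whose skin may offer less moisture, so the patch seems ineffective. In both fields, each new subject needs its own timing established.

**Exercise**

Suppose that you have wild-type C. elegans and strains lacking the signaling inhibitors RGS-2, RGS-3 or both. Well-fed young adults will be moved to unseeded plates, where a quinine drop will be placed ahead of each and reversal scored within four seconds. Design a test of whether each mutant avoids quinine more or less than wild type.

**Solution**

Leaving food starts a gradual change, as adding dye or applying a patch does. The double mutant, like the mutant yeast or the minipig, gets through it last. Tested when the singles are ready, it would be classed as insensitive.

What the analogies cannot tell you is that the phenotype reverses. Poor avoidance gives way to hypersensitivity by 30 minutes in the singles, but only at 45–60 in the double. Even a carefully matched time point can therefore answer "less" where a later one answers "more".

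Assay every genotype at 10, 30, 45 and 60 minutes, with buffer, 1 mM and 10 mM quinine. Use at least 40 separate animals per condition over three days. Compare each point with wild type at that time, prolong any rising curve, and report each phenotype with its dose and time off food.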